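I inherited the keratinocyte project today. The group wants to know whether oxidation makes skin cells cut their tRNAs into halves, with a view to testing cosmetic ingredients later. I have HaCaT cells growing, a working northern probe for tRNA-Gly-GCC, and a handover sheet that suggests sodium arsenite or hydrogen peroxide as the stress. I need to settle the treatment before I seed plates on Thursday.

I need RNases released from their inhibitor RNH1 and the RTCB ligase inhibited by oxidation. In U2OS cells, arsenite manages only the former, peroxide only the latter, and menadione both. Arsenite could also mislead me about cause, since the antioxidant N-acetylcysteine (NAC) stops menadione's cleavage but not arsenite's.

I'll titrate from the U2OS condition, 100 µM menadione for 2 hours, running drug and vehicle with and without 5 mM NAC. Labs disagree, so I must see rescue in HaCaT myself, then repeat it with a non-thiol antioxidant because NAC can react with menadione.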